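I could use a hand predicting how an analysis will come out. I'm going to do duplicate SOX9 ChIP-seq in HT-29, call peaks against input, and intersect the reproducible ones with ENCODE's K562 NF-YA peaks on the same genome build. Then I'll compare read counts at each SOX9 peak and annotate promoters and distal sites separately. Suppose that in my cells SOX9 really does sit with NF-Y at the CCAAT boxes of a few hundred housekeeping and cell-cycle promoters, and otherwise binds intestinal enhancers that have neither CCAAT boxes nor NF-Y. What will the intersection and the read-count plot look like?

If this analysis gave the wrong picture despite good duplicates and input, I'd look first at the borrowed NF-YA map, because nothing in the experiment checks that K562 represents HT-29. To lose the overlap, K562 would have to lack NF-Y at most of your shared promoters. But housekeeping and cell-cycle CCAAT promoters are among NF-Y's most consistent targets, and K562 is a proliferating line that uses those genes. I'd expect to lose only a minority. False overlap at the intestinal enhancers is also unlikely, since they lack CCAAT boxes and most should be inactive in leukaemia cells.

Next I'd consider the tendency of open promoters to give nonspecific ChIP signal, which input doesn't fully capture. That could add some weak overlaps, but your premise puts both proteins at these promoters, so it would only blur the edges of a real group.

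Finally, if SOX9 is tethered through NF-Y, it may cross-link less efficiently there, and some promoter peaks could miss the reproducibility threshold. That would trim the count, although formaldehyde commonly captures such associations.

I therefore expect an intersection of up to a few hundred peaks, overwhelmingly at CCAAT-containing housekeeping and cell-cycle promoters, with SOX9 and NF-YA summits close together. Almost all distal SOX9 peaks should fall outside it, and many NF-YA peaks will have no SOX9 partner. Plotting NF-YA counts against SOX9 counts at each SOX9 peak should give two populations: promoters with substantial signal for both, and distal enhancers stretched along the SOX9 axis with NF-YA near background. The overall correlation may be weak, and I wouldn't expect a tight diagonal even among promoters, given the different cells and antibodies.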